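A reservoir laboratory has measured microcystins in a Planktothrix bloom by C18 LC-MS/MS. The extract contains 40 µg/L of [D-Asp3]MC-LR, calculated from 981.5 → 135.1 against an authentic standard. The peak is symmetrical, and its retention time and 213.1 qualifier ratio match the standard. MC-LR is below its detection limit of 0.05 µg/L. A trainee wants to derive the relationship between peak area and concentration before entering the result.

MC-LR is undetectable here, and that determines which terms the derivation needs.

A peak area sums the signals of everything that elutes together and gives the monitored transition. Let C be the analyte concentration, I the concentration of coeluting isomers and k the calibration slope. With equal responses and a negligible intercept,

A = k(C + I).

The calculated concentration, A/k, is therefore too high by the fraction I/C.

This matters when MC-LR dominates, because it can be accompanied by minor isomers of the analyte that lack an Adda backbone methyl. They can coelute and give both 135.1 and 213.1, so the usual identity checks still pass. Such samples need quantitation on 539.3 and qualification on 375.2.

Write I = fM, where M is the MC-LR concentration and f is the relative amount of those companions. The error becomes fM/C. Typical values of f are uncertain, but here M/C is below 0.05/40, so even f = 1 would give only about 0.1%.

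The term drops out, leaving C = A/k. Keep the 135.1 calibration and enter 40 µg/L for the extract.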